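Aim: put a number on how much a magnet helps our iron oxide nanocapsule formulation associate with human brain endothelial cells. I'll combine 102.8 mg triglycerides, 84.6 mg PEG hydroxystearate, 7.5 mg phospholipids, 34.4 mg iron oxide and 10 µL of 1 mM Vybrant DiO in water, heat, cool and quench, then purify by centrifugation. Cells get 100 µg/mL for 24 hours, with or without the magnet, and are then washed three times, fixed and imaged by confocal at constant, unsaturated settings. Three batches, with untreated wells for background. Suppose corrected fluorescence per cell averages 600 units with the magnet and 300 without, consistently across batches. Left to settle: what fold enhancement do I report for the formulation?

I'll follow the dye, since that is what gets counted. Ten microlitres of 1 mM DiO is 10 nmol, or about 9 µg, in roughly 230 mg of ingredients. Could it change capsule size or charge? At about 0.004% by mass, with roughly one dye molecule per thousand phospholipids and far more surfactant besides, it is much too scarce to do so appreciably.

Next I ask whether it stays with the capsules. Dye left in micelles or transferred to cell membranes could add signal regardless of the magnet, pulling the ratio towards one. If that supplied 100 of the 300 control units, the true enhancement would be 2.5-fold. But DiO's two long chains strongly favour staying in the lipid carrier, and purification should reduce unincorporated material, so I have no good reason to expect that much. Any capsules containing little iron that survive purification are part of the formulation being tested and properly count.

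Finally, iron oxide can absorb or quench some fluorescence. Both arms receive the same capsules, so loss within each capsule should cancel. Distorting the ratio would require substantially different quenching after cell contact, which seems unlikely for a doubling in load. The washed cells will retain both surface-bound and internalised capsules, and both qualify as association.

I would report 600/300, an approximately twofold enhancement of cell association, measured by DiO fluorescence after 24 hours at 100 µg/mL with this magnet arrangement, giving the spread of the three batch ratios.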